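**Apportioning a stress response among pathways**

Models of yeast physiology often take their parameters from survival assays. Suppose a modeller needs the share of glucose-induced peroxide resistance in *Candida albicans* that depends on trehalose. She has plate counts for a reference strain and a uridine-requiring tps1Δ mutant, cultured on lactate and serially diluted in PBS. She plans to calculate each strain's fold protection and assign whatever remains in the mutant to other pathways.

Fitting these counts directly could give the model a trehalose-independent pathway that does not exist. Lactate-grown tps1Δ cells lose viability in PBS, apparently because of hypoosmotic shock. Writing d for the fraction that withstands dilution,

Measured survival = true survival × d(stressed)/d(unstressed).

Normalization therefore works only when the two fractions are equal. Injury or glucose could shift them, distorting even the sign of the response. Obtain the model's inputs as follows.

1. Replace the auxotroph with a prototrophic mutant and a marker-matched control. Trehalose is built from UDP-glucose, so a uridine requirement complicates interpretation.
2. Establish which diluent preserves the cells, since every later number depends on this. Put untreated, pretreated and stressed samples of both strains into PBS, fresh medium and 1 M sorbitol. Wait 20 minutes or the longest handling time, plate, and divide by the medium counts. PBS is acceptable only if recovery is unaffected throughout.
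3. Adopt sterile 1 M sorbitol for diluting, washing and quenching both strains, unless it performs poorly. At 10⁷ cells/ml, four transfers of 100 µl into 900 µl yield roughly 100 colonies from 100 µl. Spread promptly, adding earlier dilutions for stressed samples.
4. Find a peroxide dose for each strain that leaves room for survival to rise or fall. The mutant needs less. Calculate fold protection at one dose within each strain, and record that dose in the model.
5. Assay trehalose before and after the challenge. In exponential cells, glucose alone may leave it undetectable, with extra accumulation emerging only under stress.

Allow the fitted glucose effect in the mutant to be zero or negative. Because the strains receive different doses, their fold protections do not translate directly into a percentage share. Evidence for the dilution effect is limited, and it has not been separated from the effects of markers and dose. Measure recovery locally, as no general factor can repair the original counts.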